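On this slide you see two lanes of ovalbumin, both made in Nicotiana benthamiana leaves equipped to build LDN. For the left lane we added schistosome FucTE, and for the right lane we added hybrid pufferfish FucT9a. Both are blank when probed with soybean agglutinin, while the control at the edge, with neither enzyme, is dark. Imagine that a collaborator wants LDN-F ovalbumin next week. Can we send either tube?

We cannot tell yet, because hidden GalNAc and missing GalNAc both give blank lanes. FucTE tends to make mostly LDN-F, whereas FucT9a makes less, plus considerable fucosylated terminal GlcNAc. Evidence for that is narrow, so check your own protein.

Stain with anti-LDN-F, then free the glycans with PNGase A. Take spectra before and after digesting with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Your control should lose every antenna. Both fucosylated products remain, and the one without GalNAc weighs 203 daltons less. Divide each by the total glycan signal after digestion, and choose your tube from those estimates.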